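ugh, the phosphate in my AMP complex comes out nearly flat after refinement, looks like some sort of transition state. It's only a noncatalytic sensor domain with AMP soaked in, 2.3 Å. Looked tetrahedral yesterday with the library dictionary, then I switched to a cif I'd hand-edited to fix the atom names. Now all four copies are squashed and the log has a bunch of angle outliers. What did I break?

You most likely broke the phosphate restraints while renaming atoms. Four copies flattening together right after a dictionary change points to the cif.

The quickest fix is to remove the edited cif from the job, go back to yesterday's coordinates and rename the atoms in the model to match the library AMP. Alternatively, fetch a fresh AMP with Get Monomer in Coot and fit that. After five to ten refinement cycles, the angles around phosphorus should be back near 109°, give or take several degrees.

If you need your own cif, diff it against the original and check these in order:

1. Names may have changed in some loops but not others, so angle restraints are missing or act on the wrong atoms. All six O-P-O angles should be present, and the log's outliers should point to the bad lines.
2. A phosphate atom may have inherited a name listed in a plane restraint. Only the adenine and its directly attached atoms belong there.
3. A target value or chirality entry may have been altered. Three angles of 120° around phosphorus will flatten it, so restore the originals.

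If it stays flat, check the log to see whether the edited file is still being loaded, since it overrides the library. Restart Coot too, because it keeps the bad dictionary in memory.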